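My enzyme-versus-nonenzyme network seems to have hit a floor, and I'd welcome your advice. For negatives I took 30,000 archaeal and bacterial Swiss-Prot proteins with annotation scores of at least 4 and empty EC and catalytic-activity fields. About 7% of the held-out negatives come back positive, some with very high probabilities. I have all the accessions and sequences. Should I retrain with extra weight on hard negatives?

Check what those proteins are first, or you may train the network to reject real enzymes. A well-filled entry can leave both fields empty and still describe catalysis elsewhere. Confidence alone won't tell you whether the label or the network is wrong.

1. Download the latest annotations for all 30,000, including names, families, Gene Ontology terms, qualifiers and cautions.
2. Keep the scores out of sight while writing ordered rules. Catch inhibitors, pseudoenzymes and noncatalytic subunits before accepting enzyme-like names.
3. Separate explicit enzymes (an EC number, reaction or catalytic term), likely enzymes (name, family or tentative support), supported nonenzymes (a known noncatalytic role and nothing catalytic) and uncertain cases. Spot-check each group.
4. Compare the held-out groups by size, average score and share flagged.
5. Put the supported nonenzyme rate next to your 7%, then repeat it with uncertain cases included, as those may be harder.

If calls pile up in the two enzyme groups, mislabeling probably explains part of your floor, though homology-derived annotations aren't proof. Calls on supported nonenzymes are the ones to investigate as model failures.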